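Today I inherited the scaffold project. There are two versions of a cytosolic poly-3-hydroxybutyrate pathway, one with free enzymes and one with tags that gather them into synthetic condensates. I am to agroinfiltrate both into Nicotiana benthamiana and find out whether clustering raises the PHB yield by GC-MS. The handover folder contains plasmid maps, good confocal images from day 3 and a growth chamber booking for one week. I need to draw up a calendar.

Cytosolic PHB accumulates far more slowly than the proteins that make it. Good images on day 3 therefore tell me little about when to sample. If I harvest at days 3–5, I could be comparing two blanks and wrongly conclude that clustering does nothing.

I need the chamber for two weeks. On day 0, I will infiltrate marked areas with equal mixtures of density-matched pathway and P19 strains, allowing roughly ten replicates per version plus controls lacking the pathway. On day 5, all those areas get an identical dose from new cultures. On day 13, I will log leaf damage and freeze weighed samples of about 100 mg.

I will calculate a yield ratio only if the free-enzyme reference is quantifiable and above the controls. Its proteins may be invisible on a blot by then, which would not mean it failed. Any gain from clustering could also reflect enzyme stability as well as catalysis.

I cannot say that day 13 is best, but I will keep both the wait and the repeat dose until I have tested alternatives.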